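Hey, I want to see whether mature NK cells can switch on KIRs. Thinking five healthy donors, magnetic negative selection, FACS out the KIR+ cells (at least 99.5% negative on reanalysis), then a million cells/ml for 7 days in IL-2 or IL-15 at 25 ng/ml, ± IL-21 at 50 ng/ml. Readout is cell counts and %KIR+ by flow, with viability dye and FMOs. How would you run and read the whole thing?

IL-2 and IL-15 drive NK division, especially in CD56bright cells, which are mostly KIR-negative. Your leftover KIR+ cells, at most 5,000 per million, would need a tenfold growth advantage to reach even 5%, and they generally divide no faster, so outgrowth is an implausible explanation.

Run it as planned, using the same pan-KIR cocktail for sorting and readout and replenishing cytokines every two to three days. On days 0 and 7, count cells and gate live CD3−CD56+ singlets, setting KIR gates with FMOs. Compare percentages and absolute KIR+ numbers within donors, with and without IL-21. I'd expect a KIR+ minority, and several percent or more means mature cells switched KIRs on.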